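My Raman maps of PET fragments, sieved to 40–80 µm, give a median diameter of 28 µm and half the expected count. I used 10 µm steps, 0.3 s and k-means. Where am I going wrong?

Most likely, k-means is assigning weak PET spectra to the background. At 0.3 s, edges and out-of-focus surfaces give little signal, so some fragments shrink and others vanish or split. A 40 µm fragment should cover about 12 pixels at your step size, whereas your median corresponds to six, so losing the rim could be enough. Not every setup loses this much, so check yours.

Overlay the cluster map on the optical image and rejoin split fragments, then take 5 to 20 s spectra from a few missed fragments and edges, first at the mapping height and then refocused. Work through these causes in order:

1. The classification is discarding PET. If excluded pixels in the existing map show bands near 1615 and 1730 cm⁻¹, reprocessing may recover some of the loss. K-means often groups by brightness or fluorescence, so remove spikes, subtract the baseline and correlate each spectrum with your own PET reference. Set the threshold using bare filter spectra, and fill holes within particles before sizing.

2. The fragments are out of focus. If PET appears only after refocusing, their height is the problem. Use a 10× or 20× objective, open the pinhole and focus about 20 to 30 µm above the filter, or use surface tracking.

3. The exposure is too short. If the longer spectra show PET without refocusing, try 1 to 2 s per point, checking that the laser does no damage. If fluorescence swamps the bands, try 785 nm.

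4. The deposit differs from what you expected. If the optical image also shows too few, small particles, examine the stock for fines that clung on during dry sieving, and check the glassware for losses. Wet sieving and rinsing with dilute surfactant should help.

Test the changes on an area holding about 50 fragments before repeating a whole map. Elongated pieces pass through sieves lengthwise, so some correct diameters will exceed 80 µm.

Even an improved map can lose edges, so for your final figures I would count and size the fragments from a darkfield image, then identify each with one focused spectrum of about 20 s near its centre. Keep the deposit sparse so that fragments don't touch, use a local threshold and check the outlines against a few hand-marked images. For particles this large, that is often faster anyway.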